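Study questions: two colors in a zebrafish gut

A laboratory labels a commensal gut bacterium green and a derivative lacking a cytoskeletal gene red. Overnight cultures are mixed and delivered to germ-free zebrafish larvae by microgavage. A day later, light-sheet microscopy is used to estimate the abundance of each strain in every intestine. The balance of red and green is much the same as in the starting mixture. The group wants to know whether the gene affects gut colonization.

These images record the descendants of cells that survived arrival and then multiplied, so they reflect the condition of the bacteria at delivery as well as their later growth.

Question 1. Why does the unchanged color balance leave the matter open?

Answer. Only stationary cells were delivered. Certain shape mutants appear normal at rest and become malformed when growing. If they cross the harshest conditions before restarting division, even a major weakness can go unseen. That explanation is a proposal, and the evidence for masking is slim, so it needs a direct test in fish.

Question 2. How should the experiment be redesigned?

Answer. The essential change is to give some larvae two exponential cultures and others two stationary cultures. First measure length, width, and branching of both strains in both states, using the medium in which doses will be grown. Steady gene expression would not establish steady shape. Pick collection times from separate growth curves, since the mutant may lag, and inspect the mixtures actually delivered. Keep handling and live cell numbers equal, relying on colony counts because turbidity depends on shape. Check image-based counts against plating too, as larger cells can contribute more fluorescence.

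Question 3. How are the results calculated and interpreted?

Answer. Divide each larva's red-to-green cell ratio by the plated red-to-green ratio of the mixture it received. This is its competitive index. Test the log indices of one group against those of the other, and divide their geometric means to estimate the effect of phase. Run the same mixtures in broth to uncover costs unrelated to the host, and count survivors of brief bile treatment in each phase to probe envelope weakness. Report both indices with their phases. Disagreement means the defect depends on the phase at delivery, whereas two values near one indicate a small contribution in larvae at one day.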